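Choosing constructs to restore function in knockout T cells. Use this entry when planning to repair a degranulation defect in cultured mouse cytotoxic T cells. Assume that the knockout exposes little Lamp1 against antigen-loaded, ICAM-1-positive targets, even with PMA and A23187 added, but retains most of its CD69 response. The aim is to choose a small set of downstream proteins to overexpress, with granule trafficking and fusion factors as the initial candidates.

1. Before ordering constructs, compare control-cell Lamp1 after 90 minutes with drugs alone and with drugs plus targets. The drugs induce CD69 well but degranulation only modestly, and a robust response still needs antigen and LFA-1. Other labs' results are mixed, so verify this in your cultures.
2. Include LFA-1-blocking and isotype antibodies at 10 µg/mL. These reveal how much of the response depends on that integrin.
3. If targets add much more Lamp1, compare knockout and control conjugates. Mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate for 90 minutes at 37 °C and fix in 2% paraformaldehyde. Divide double-positive events by all T cell events. The likelier role of LFA-1 and talin is to transmit force that helps trigger fusion, and the alternative is simple attachment. Both make contact worth measuring.
4. Choose granule constructs if drugs alone gave near-maximal Lamp1 in controls. Prioritise adhesion candidates if conjugates fell. If neither applies, examine local signalling, integrin pulling, granule delivery and fusion before ordering.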